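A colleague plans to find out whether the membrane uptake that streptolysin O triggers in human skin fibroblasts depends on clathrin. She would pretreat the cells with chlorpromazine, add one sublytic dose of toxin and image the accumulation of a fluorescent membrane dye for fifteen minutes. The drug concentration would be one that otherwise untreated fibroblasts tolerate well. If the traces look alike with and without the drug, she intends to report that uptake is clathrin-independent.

Measure permeabilization in cells that receive the toxin and the drug together. Two treatments that are each tolerated can be harmful in combination, and her separate checks would never show it. In cultured glia, chlorpromazine reduces pneumolysin-induced uptake when the toxin dose is low, but at higher doses it adds to cytotoxicity and no longer inhibits. That interaction is not established for streptolysin O in fibroblasts, so her plan should include the following check.

1. Set up vehicle, chlorpromazine, toxin, and chlorpromazine plus toxin at the intended working doses.
2. In matched wells for all four groups, count propidium iodide-positive cells during the same fifteen minutes used for uptake, and divide by total cells. Compare the combination with each single agent.
3. Confirm that this concentration of chlorpromazine reduces transferrin uptake in the fibroblasts.
4. Divide each dye trace by its starting value. Then divide the toxin trace by the vehicle trace, and the combination trace by the chlorpromazine trace. This accounts for the drug's effect on resting uptake. It cannot remove injury that occurs only with both agents, so it does not replace the cell counts.

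If uptake falls and damage is unchanged, her single dose is enough, and she can report support for a clathrin contribution at that dose. If neither uptake nor damage changes, clathrin is still not excluded, and she should try less toxin or an unrelated clathrin inhibitor. If the combination adds damage, she should record the uptake result as inconclusive and repeat both measurements at lower streptolysin O doses.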